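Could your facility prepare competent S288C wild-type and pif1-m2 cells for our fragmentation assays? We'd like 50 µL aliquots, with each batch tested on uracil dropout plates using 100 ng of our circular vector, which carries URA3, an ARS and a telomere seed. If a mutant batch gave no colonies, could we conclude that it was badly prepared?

Your test relies on a benchmark being unaffected by what distinguishes the samples. When that fails, good material looks faulty. For example, the inhibitor CHIR99021 can lower total GSK3β protein, for unknown reasons, so a check demanding constant levels rejects properly treated cells. Your circle could similarly register genotype, making us discard sound batches and inflating any repair efficiencies divided by it.

So you couldn't conclude that. This kind of circle needs no repair, yet can yield no pif1-m2 transformants, probably owing to the seed. We'll test with 100 ng of a seed-free URA3 CEN/ARS plasmid, and suspect competence or selection if that fails too. Please normalise both strains to it, remeasuring wild type, because efficiencies obtained with different controls aren't comparable.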